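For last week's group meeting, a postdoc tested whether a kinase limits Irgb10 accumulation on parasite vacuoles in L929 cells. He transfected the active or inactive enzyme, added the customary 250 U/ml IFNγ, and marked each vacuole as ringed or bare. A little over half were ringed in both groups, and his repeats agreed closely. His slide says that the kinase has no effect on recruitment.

The telling detail is 250 U/ml, probably hundreds of times what detectable loading requires. Such induction can conceal inhibition, and ring counts can plateau near half while missing substantial dimming. He should titrate control cells from 0.1 U/ml upward, then repeat the comparison on the rising slope, including the faintest reliable loading, with 250 alongside. He should outline vacuoles without viewing Irgb10 and quantify each ring above background at identical, unsaturated settings. The sensitive window is poorly established across kinases, so he must locate his own. Meanwhile, the slide should say "unresolved".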